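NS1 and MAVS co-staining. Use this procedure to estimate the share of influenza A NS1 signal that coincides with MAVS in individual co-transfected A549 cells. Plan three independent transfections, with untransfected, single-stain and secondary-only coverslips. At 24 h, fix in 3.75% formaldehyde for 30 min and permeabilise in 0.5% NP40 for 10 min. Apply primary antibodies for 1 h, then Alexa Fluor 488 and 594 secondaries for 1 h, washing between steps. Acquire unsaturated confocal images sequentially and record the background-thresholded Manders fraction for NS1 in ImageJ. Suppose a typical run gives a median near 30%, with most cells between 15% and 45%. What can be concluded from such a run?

The Manders fraction for NS1 is the above-threshold NS1 intensity in MAVS-positive pixels divided by the total above-threshold NS1 intensity in the cell. One might wonder whether another program would give a different figure. The coefficient is a defined sum, however, so programs applying the same definition to the same pixels and thresholds will agree. Apparent disagreements mostly come from different thresholds or cell outlines, or from reporting a different statistic. Here the statistic is specified, and the untransfected and secondary-only coverslips provide a basis for setting background consistently. Modest threshold changes may move the value somewhat, but are unlikely to turn 30% into either negligible or nearly complete overlap. The choice of ImageJ is therefore no reason to doubt the estimate.

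Sequential acquisition and the single-stain controls address bleed-through, while unsaturated images preserve the intensity weighting. The 15% to 45% range describes variation between cells, and the medians of the three transfections show reproducibility. Coincidence here means sharing a location at confocal resolution, roughly 200 to 300 nm laterally, which does not by itself establish binding.

The run shows partial colocalisation. In a typical co-transfected A549 cell at 24 h, about 30% of the NS1 signal coincides with MAVS, with most cells falling between 15% and 45%, and the remaining 70% or so lies outside MAVS-positive regions.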